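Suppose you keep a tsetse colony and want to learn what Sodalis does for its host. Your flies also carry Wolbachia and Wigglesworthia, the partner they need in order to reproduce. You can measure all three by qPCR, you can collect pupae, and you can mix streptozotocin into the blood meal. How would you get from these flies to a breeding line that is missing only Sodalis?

You may be tempted to dose hard, confirm that Wigglesworthia has survived, and wait for pupae. But at 2.5 to 20 micrograms per millilitre, this drug makes the ovaries waste away. A female gives you one larva at most, and then she stops. All the while, her Wigglesworthia density looks normal. The drug seems to injure the fly herself, and counting bacteria will never tell you that.

So go gently, keep going, and look for clearance in the next generation. Put 0.5 micrograms per millilitre into every meal from the day the flies emerge, feeding about every second day. You don't need to inject anything. Mate the females on day three or four, and keep medicating as they breed.

Now comes the check that matters most. In each cycle, divide the larvae by the surviving females and compare that figure with an untreated cage. Carry on through the second cycle at least, because the first can fool you. If births stop, dissect the ovaries and measure Wigglesworthia. Shrunken ovaries with plenty of symbiont suggest toxicity.

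Save every pupa, sorted by cycle. You might fancy throwing out the early ones, but if you have overdosed, they are all you will get.

When the offspring emerge, look for Sodalis by microaerophilic culture and by qPCR for a single-copy gene such as exochitinase. Untreated flies are your positive controls. For Wigglesworthia and Wolbachia, divide symbiont genome copies by host genome copies and compare with controls of the same age. Then breed the cleared cohorts together without antibiotic, test their young, and test again every two weeks.

Bear in mind that this rests on a single Glossina morsitans morsitans colony fed horse blood. With another tsetse or other blood, try a few doses near 0.5, take the lowest that gives both clearance and continued births, and size your cages from that yield. Don't assume it carries over to other insects.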